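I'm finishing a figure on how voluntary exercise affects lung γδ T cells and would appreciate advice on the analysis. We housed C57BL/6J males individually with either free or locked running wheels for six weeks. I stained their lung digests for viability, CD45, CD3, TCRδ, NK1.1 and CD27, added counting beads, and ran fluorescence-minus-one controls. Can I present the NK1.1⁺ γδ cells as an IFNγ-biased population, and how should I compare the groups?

A hurried analysis that reported only percentages could mistake a loss of other γδ cells for a gain in yours, so use the beads as well. The marker itself is appropriate. Its meaning reverses in FVB/n mice, where it is higher on CD27⁻, IL-17-biased cells, but you used C57BL/6J, where it favors CD27⁺, IFNγ-biased cells. The standard reading applies.

First restrict each file to live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes. Set NK1.1 positivity from its control and apply the same rule to both groups. Your CD27 channel should show the positive cells falling mainly on the CD27⁺ side.

For each mouse, report their percentage of γδ cells and their absolute number. To get that number, divide cell events by bead events, multiply by the beads added, and divide by the fraction of the digest stained. Compare runners with controls using mice as replicates, and give confidence intervals.

You can label the population “NK1.1⁺, IFNγ-biased γδ T cells.” A claim that exercise changes IFNγ output would need a cytokine measurement.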